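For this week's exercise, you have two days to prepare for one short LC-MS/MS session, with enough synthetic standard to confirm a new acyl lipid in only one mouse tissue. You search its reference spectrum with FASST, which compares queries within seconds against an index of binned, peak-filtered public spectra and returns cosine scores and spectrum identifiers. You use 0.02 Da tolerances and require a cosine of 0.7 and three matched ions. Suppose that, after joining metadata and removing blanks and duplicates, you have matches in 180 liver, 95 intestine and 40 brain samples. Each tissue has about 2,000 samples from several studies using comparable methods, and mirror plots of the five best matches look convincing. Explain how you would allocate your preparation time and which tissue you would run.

Liver looks like the easy choice, at 9% of samples against roughly 5% for intestine and 2% for brain. Could that be unequal sampling? The denominators and methods are comparable, several studies contribute, and blanks and duplicates are gone, so I doubt it. The gap is also far too large for counting noise.

But what exactly did we count? FASST gets its speed by comparing simplified spectra, so each cosine describes what survived binning and filtering. Removing peaks also removes evidence against a match. A different lipid, or a mixture isolated together, could share three headgroup or acyl ions with our compound and score well once its other fragments have been discarded. Because lipid composition differs between tissues, that mistake could recur across liver studies and inflate one count selectively.

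Do the mirror plots settle it? They suggest that some matches are good, but they are the best five of 315, while the ranking depends on the bulk, possibly sitting near 0.7. If only 40% of the liver matches held up and 90% of the intestinal ones did, intestine would lead. I don't know that this is happening, but nothing so far tests it. Raising the search threshold would just reuse the same simplified evidence.

We do have spectrum identifiers, though, and 315 original spectra are few enough to retrieve and score by script. That costs hours and no standard, and it could change the one choice we cannot repeat.

So I would spend the first day rescoring all the matches against their original, unfiltered peak lists, using the same thresholds, looking at what the unmatched intensity represents, and recounting by tissue. The second day goes to extracting the winner and setting up the targeted method, with coelution and fragmentation against the standard providing the actual confirmation. I think liver is more likely than not to stay ahead, so pencil it in, but run whichever tissue has the highest match rate after rescoring.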